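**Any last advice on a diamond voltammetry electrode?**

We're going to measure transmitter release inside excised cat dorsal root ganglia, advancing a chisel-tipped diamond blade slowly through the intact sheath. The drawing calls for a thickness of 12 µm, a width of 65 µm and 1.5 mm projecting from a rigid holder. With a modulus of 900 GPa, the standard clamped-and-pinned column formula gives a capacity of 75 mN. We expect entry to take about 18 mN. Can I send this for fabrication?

**Best answer**

Make it much stiffer first. With a blade like yours in that tissue, expect anywhere from about a fifth to more than half of insertions to end in buckling or breakage, despite the fourfold margin on paper.

Your 75 mN assumes that the sheath holds the tip against sideways motion. The tip may slip or the ganglion may shift, or failures may simply occur at tougher patches. The cause is unsettled, but extra stiffness helps in each case. Size the blade this way.

1. Calculate the smallest second moment of area, I = wt³/12, from width w and thickness t. Yours is about 9.4 × 10⁻²¹ m⁴.
2. Find the buckling load, P = π²EI/(KL)², where E is the modulus and L is the unsupported length. Use K = 2, the worst case of a free tip, in place of the pinned value of 0.7. Your capacity drops about eightfold, to 9 mN.
3. Require P to be at least about three times the penetration force F. For 18 mN, your target is 54 mN.
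4. Solve for thickness in SI units with t = [144FL²/(π²Ew)]^(1/3). That gives about 22 µm.
5. Measure F in fresh ganglia with a shank too stiff to buckle, and repeat the calculation. At your width, shanks 15–50 µm thick need roughly 10–30 mN, with thicker ones needing more. If F were 25 mN, you would need about 24 µm.

If a solid blade is too bulky, use a diamond T-section. At your length, an 11 × 65 µm plate with a rib 27.5 µm deep penetrates reliably.

Don't approve the thin version because it passes a bench compression test or pierces secured silicone over agar. It can do both and still fail on a ganglion. Redraw it at about 25 µm, and settle the final thickness from your measured force.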